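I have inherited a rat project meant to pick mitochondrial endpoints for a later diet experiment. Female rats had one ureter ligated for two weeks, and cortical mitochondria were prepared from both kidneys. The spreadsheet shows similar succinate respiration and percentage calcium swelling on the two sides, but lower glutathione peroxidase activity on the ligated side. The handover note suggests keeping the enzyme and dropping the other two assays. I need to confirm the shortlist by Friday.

Before dropping anything, I should ask what a normal value is, and nothing here tells me. The unligated kidney carries extra work and shares blood with the injured one. In mice, its mitochondria can be considerably impaired after 14 days. That evidence is limited and comes from males, so I have to check these rats directly.

Each difference in the spreadsheet equals (obstructed − sham) − (contralateral − sham). Matching respiration could therefore conceal a large loss on both sides. The enzyme gap could come from a compensatory rise in the unligated kidney. We might be about to discard our best endpoints and keep a misleading one.

Settling this takes a new cohort:

1. I need sham-operated females, operated on and harvested alongside the ligated rats. Sham, contralateral and obstructed samples get processed together at one protein concentration.
2. I will calculate all three pairwise contrasts with confidence intervals, keeping kidneys from the same rat paired. Obstructed minus sham decides the shortlist.
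3. For each endpoint, I will decide beforehand what size of change matters, and accept the contralateral side as normal only if its interval against sham rules that out. Respiration needs pyruvate with malate as well as succinate with rotenone, because passing on one does not clear the other.
4. I will keep the raw 520 nm absorbances next to (initial − final)/initial. Percentages erase starting differences, and an already swollen preparation can appear resistant to calcium.
5. Low starting absorbance could also reflect purity, so I will test for permeability transition with EGTA and cyclosporin A. Recovery gets compared as well, though damaged mitochondria can be recovered in normal amounts.

On Friday I will say that we detected no difference between sides in respiration or swelling, and that this design cannot separate no effect from an effect on both kidneys. All three assays stay for now.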